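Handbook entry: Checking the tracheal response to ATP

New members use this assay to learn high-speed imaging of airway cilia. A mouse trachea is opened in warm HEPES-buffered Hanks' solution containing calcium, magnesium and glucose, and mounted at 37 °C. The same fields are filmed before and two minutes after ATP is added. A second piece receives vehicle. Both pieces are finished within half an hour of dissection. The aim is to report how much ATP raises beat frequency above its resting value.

Use the ordinary before-and-after comparison. A starting value becomes a poor reference when tissue sits for hours, because frequency sinks without glucose and climbs by about a third with it. That applies to rich media and to the minimal 12-hour bath of 150 mM NaCl, 4.15 mM KCl and 10 mM glucose. Here the readings are two minutes apart on fresh tissue, so the resting value is a sound reference.

1. Keep the Hanks' solution. It already supplies potassium and glucose, and its calcium and buffer suit a response that involves calcium signaling.
2. Let the mounted tissue settle for about five minutes, and confirm the bath temperature. Cilia are sensitive to warming and cooling.
3. Choose fields with plenty of beating cells. Ten seconds at 30 frames per second with 1 µm beads should show directed flow, with net displacement exceeding 0.9 of path length. This screens out dissection damage, which frequency alone can miss.
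4. Capture the baseline for one second at about 300 frames per second. This gives enough frames per beat to resolve the rate.
5. Gently add prewarmed ATP made up in the bath solution, and treat the other piece with an equal volume of vehicle. The vehicle reveals any response to the addition itself.
6. Film the same fields two minutes later with unchanged settings. Following the same cells removes much of the variation between sites.
7. Find each frequency from the brightness oscillation and calculate 100 × (after − before) / before. Average the fields within each piece, because they are not independent animals.
8. Report the ATP and vehicle changes for each mouse, and compare them as pairs across mice. This preserves the matching in the design.

An increase beyond the vehicle response can be attributed to ATP. This assay needs no day-long pilot or drift adjustment.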